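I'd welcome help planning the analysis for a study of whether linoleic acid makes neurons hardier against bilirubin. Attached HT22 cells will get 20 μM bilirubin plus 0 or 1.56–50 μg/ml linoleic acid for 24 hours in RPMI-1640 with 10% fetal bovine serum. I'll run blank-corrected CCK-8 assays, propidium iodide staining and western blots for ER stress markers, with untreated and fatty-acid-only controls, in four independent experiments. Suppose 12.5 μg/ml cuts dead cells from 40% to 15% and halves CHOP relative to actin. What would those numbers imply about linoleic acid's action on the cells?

Let's follow the bilirubin from the pipette. Your 10% serum supplies roughly 30–40 μM albumin, which binds most of the 20 μM dose, leaving a small free fraction to enter cells. Could linoleic acid intercept that fraction? Your 12.5 μg/ml is about 45 μM, or only one to one and a half added molecules per albumin. Albumin has several strong fatty acid sites, so free linoleate should stay far below the level needed to form micelles or droplets. To hold bilirubin outside cells, it would have to create a sink rivalling albumin, which is unlikely for a properly dispersed dose. At 50 μg/ml, with around five fatty acids per albumin, it is more likely to displace bilirubin and increase exposure, so protection may weaken there.

During the 24 hours, bilirubin can also be oxidised, including by radicals from peroxidising linoleate. Explaining your rescue that way would probably require an extra loss of several micromolar. With fresh fatty acid bound to albumin and plates kept dark, I wouldn't expect that to dominate. Measuring the bilirubin remaining in cell-free medium with and without linoleate would check it cheaply.

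The bilirubin that enters then injures cells, some of which detach and can be lost in washes, so include floating cells in your staining and lysates. Propidium iodide shows that the benefit goes beyond a metabolic boost in CCK-8. CHOP, however, would fall with almost any upstream relief of injury, so halving it doesn't locate the point of action.

The likeliest reading is that linoleic acid really protects these cells, reducing death by 25 percentage points, or about 60%, with less accompanying stress signalling. The numbers don't show that suppressing ER stress causes the rescue, or that hardiness persists once the fatty acid is removed. For those further claims, pretreat, wash and challenge while measuring cell-associated bilirubin, and examine a more ER-specific marker such as spliced XBP1.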